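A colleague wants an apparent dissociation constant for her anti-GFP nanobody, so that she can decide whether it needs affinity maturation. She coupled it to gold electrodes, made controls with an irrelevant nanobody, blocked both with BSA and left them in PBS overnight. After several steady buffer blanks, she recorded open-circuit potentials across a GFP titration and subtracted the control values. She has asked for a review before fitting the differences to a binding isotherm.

Repeat the titration after storing every electrode, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS. Despite BSA blocking, a control's potential can rise on contact with proteins that rinse away. Buffer blanks cannot show this, and subtraction builds it into the binding curve, distorting the fitted constant. Lysozyme conditioning can suppress the shift while preserving binding. The evidence is narrow, so expose spare treated and untreated controls to the whole GFP range. Fit only when the control stays within blank variability and the sensing electrode itself tracks concentration.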